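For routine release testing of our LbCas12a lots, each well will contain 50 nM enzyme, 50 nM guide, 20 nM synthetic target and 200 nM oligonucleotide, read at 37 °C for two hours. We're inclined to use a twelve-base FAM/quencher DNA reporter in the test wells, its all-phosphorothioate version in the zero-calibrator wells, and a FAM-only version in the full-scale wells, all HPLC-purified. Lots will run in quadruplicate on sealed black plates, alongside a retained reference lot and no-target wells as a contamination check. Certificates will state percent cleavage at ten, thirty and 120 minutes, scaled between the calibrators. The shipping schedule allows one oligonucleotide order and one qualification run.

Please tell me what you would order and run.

My main concern is that a poor lot could earn the same certificate as a good one. With 20 nM target, at most 20 of the 50 nM enzyme is activated, so a half-dead lot could still form the full amount of active complex. Each complex then has only ten reporters to cut, which will probably take minutes. I can't predict the exact rate, but all three time points risk reading near 100 percent, and the reference lot would simply share that ceiling.

The zero calibrator is vulnerable to the same excess. Phosphorothioate linkages slow nucleases without reliably stopping them, and one cut anywhere separates dye from quencher. Two hours with that much activated enzyme could raise the zero and distort intermediate readings, though results differ between labs on whether LbCas12a cuts fully phosphorothioate reporters. The ordinary reporter without target gives a better matched baseline, and contamination would still show as a rise in its raw signal. The FAM-only standard worries me much less, because cutting it releases no quencher and should barely change its brightness. Sealing deals with evaporation, and HPLC purification should keep free dye low.

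I would order the ordinary FAM/quencher reporter and its FAM-only counterpart, along with guide and target, and omit the phosphorothioate version. Take zero from the no-target wells, requiring their traces to stay flat. Then make enzyme the limiting component by using the qualification plate to run the reference lot in twofold steps from 50 nM to about 0.1 nM, in quadruplicate, with the other concentrations unchanged and readings every minute. Adopt the concentration giving roughly 15 to 20 percent cleavage at ten minutes, provided the next dilution gives about half that. Release lots on their ten- and thirty-minute values relative to the reference, and report the 120-minute value as a measure of completion.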